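Can a test reflect conditions that its subjects have already left?

Marrow from a mutant mouse can make extra bone-resorbing cells in culture, although deleting the same genes after harvest does nothing detectable. The mutant body possibly primed the cells, so their former surroundings pass for an intrinsic property.

Likewise, a probiotic bacterium can die in blood serum after growth in rich broth, yet multiply there after growth in minimal medium. Nobody knows why. In both cases, an earlier environment seems to show through a standard assay.

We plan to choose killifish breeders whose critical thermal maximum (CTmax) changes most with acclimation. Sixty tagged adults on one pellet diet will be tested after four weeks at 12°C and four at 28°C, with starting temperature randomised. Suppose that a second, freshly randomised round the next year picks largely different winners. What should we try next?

The candidates take the same test by different routes, so a lingering state could pass for individual merit.

| Case | Earlier environment | Test | Misjudged property |
|---|---|---|---|
| Marrow | Donor's body | Differentiation | Gene's role |
| Bacteria | Growth medium | Serum survival | Safety |
| Fish | First temperature | Second CTmax | Plasticity |

The analogy cannot give the direction. In killifish, warm acclimation and testing leave CTmax about 1°C higher, and metabolism lower, after four cold weeks, possibly through slow readjustment or heat hardening. Starting cold has no detectable effect on warm values. Good breeders that start warm will thus show smaller changes and may be discarded. Randomising merely decides who is penalised.

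First compare the orders separately at each temperature, and rerank fish within their order groups. Test new candidates cold first, followed by about four warm weeks, with some fish held at constant temperature to detect time and retesting effects. This should give a fairer ranking.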